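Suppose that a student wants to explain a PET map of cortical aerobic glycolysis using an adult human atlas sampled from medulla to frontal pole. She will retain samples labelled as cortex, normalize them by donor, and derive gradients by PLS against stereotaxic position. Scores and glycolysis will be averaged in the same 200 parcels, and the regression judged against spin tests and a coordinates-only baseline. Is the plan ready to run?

The familiar objection, that smooth maps can agree through position alone, is already met by her spin tests and baseline.

The weaker step is the initial filter, which narrows the range of the data before any direction has been estimated. A trend is generally harder to orient from a small, homogeneous part of its extent. Observations that look too different to belong may be the ones that fix it best.

In this case the filter removes subcortex, brainstem and cerebellum. Their differences from cortex probably help PLS find axes that also run, more faintly, through cortex itself. Without them she can expect gradients that explain less of the glycolysis map, and she may conclude that metabolism is more loosely tied to expression than it is. Significance tests would not reveal the shortfall.

The plan needs reordering, so that PLS sees the whole brain and the restriction to cortex comes at projection. She should correct donor effects across structures together and use standardized (|x|, y, z) as the response. Repeated tenfold cross-validation on 70% of samples sets the component count, usually about three, with the remainder kept for testing. After refitting on all samples, she interpolates the cortical scores, averages them by parcel, and regresses glycolysis on the gradients jointly. Because the gain rests on one atlas and may partly reflect sample number, she should also run her original version and bootstrap the R² difference.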